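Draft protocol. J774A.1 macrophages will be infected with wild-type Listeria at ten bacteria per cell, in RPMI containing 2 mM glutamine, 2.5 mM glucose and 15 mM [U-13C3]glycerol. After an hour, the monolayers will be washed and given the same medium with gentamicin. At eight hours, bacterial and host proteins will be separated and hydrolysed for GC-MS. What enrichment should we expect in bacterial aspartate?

Comments. Bacteria feeding outside the cells would be the usual objection, but the wash and gentamicin take care of that.

My concern is that the label reaches its target only through another living cell, which is also being offered its customary fuel. A cell supplied in that way may leave the alternative outside, and then nothing within it can be labelled, whatever its appetite. Here the macrophage stands between the glycerol and Listeria, and the customary fuel is glucose. Expect aspartate at natural abundance, which would wrongly suggest that the bacteria don't use glycerol.

In this cell line, even 2.5 mM glucose can abolish labelling of both host and bacteria, probably by inhibiting glycerol uptake, while the cultures look perfectly well. Going without glucose does harm the cells, so protect them by limiting its duration:

1. Grow the macrophages in ordinary glucose-containing medium.
2. At infection, wash and switch to glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Keep the gentamicin medium glucose-free too.
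3. Harvest at about six hours, checking viability and bacterial counts against a glucose-fed infection.
4. Analyse the fractions separately, expecting several percent 13C excess in bacterial aspartate, clearly above the host's.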